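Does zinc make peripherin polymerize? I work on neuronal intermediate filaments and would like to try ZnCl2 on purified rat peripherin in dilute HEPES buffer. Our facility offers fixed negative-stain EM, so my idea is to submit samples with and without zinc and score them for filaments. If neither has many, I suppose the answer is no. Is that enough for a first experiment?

Assemble some directly on a glass slide and look at it unwashed before calling anything negative. Recombinant Syrian hamster vimentin in low-salt buffer associates reversibly with zinc and forms long, thick fibres on glass, while its grids show only sparse, heterogeneous material. Your protein and buffer are different, so take a sparse grid as evidence of neither failure nor hidden fibres.

Borrow the vimentin conditions as a starting point. Mix 5 µL of 10 µM protein with 5 µL of 5 mM ZnCl2 on the slide, add a coverslip and examine by differential interference contrast after 15 minutes at room temperature. Make a matching slide with HEPES and zinc but no protein. Fibres on that one indicate precipitate or debris.

Also incubate peripherin for an hour with and without 500 µM ZnCl2, spin at 100,000 g for 30 minutes at 4 °C, and compare pellets and supernatants. A shift into the pellet shows association of any shape.

Run the slides and spin as your first experiment, and report zinc-induced fibres if they appear only with protein and pelleting increases.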